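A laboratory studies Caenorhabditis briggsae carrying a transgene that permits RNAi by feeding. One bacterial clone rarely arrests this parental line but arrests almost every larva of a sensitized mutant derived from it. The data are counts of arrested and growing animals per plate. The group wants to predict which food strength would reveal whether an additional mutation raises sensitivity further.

Most people would halve the dose repeatedly. Suppose, however, that arrest occurs when sf exceeds T, where s is sensitivity, f is RNAi volume over total volume, and T is a threshold. A weak clone may leave s only slightly above T. If animals are similar, arrest then collapses near f = T/s, before the first halving. Therefore test f = 1, 0.85, 0.75, 0.67 and 0.5, using density-matched vector bacteria. Choose the largest f giving roughly 5–20% arrest, where a strain with higher s still crosses T. This model is tentative, so let the pilot locate the drop.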